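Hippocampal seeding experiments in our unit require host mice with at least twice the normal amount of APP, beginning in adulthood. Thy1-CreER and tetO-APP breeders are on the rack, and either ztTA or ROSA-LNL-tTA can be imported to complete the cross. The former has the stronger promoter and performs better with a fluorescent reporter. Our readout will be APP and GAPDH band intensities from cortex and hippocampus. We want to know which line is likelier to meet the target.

A total APP band contains mouse protein plus whatever the transgene adds. To add anything, a neuron must excise the stop cassette, make enough tTA and activate tetO-APP. Roughly, then, fold expression is F = 1 + r × t × a. Here r is the fraction of target cells recombined, t is the fraction of those with sufficient tTA, and a is the added APP, in endogenous units, if all target cells had sufficient tTA.

Reporter performance reflects these terms in a different cross. If any term approaches zero in ours, F approaches 1, whatever the promoter. Scaling one converter's output to predict another's wrongly excludes that outcome.

The best guide is therefore the nearest complete combination. With neuronal CreER and tetO-APP, expect F around 2 to 3 from ROSA-LNL-tTA and near 1 from ztTA. Import ROSA-LNL-tTA. This default rests on sparse evidence, and nobody knows which step fails, so test before expanding.

1. To separate the alleles' contributions, breed about four mice each of nontransgenic, responder-only and converter-plus-responder genotypes, plus induced and uninduced heterozygous triples.
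2. To trigger excision, give 180 mg/kg tamoxifen intraperitoneally on five consecutive days at about eight weeks, harvesting two weeks later. Pilot the dose, since it may kill around a tenth of young mice.
3. Because F near 1 cannot distinguish little transgene from none, probe with human-specific 6E10 beside a positive lysate.
4. To obtain F, probe with Y188 and divide each APP/GAPDH ratio by the nontransgenic mean ratio. Standards from 0.5 to 4 times endogenous cover either outcome.
5. Because leak also depends on the whole chain, read it from uninduced triples.
6. If nothing appears, test excision for r and tTA transcripts for t, or replace the converter.

An F of 2 to 3 meets this seeding target. Unseeded plaques within a year generally need 5 to 10, depending on the mutations.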